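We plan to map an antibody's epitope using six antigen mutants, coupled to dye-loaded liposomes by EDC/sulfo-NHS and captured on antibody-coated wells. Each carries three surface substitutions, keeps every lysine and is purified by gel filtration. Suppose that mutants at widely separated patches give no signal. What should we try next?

Each mutant is seen only with a large object attached. Such additions can obstruct contacts that the free molecule makes perfectly well. A bulky tag on the adenosine A2A receptor's inner tail, for example, weakens signalling, probably by impeding its partner protein, whereas the opposite end tolerates it.

Here the liposome is the bulk, and its interference could put innocent residues on the epitope map. Preserving lysines does not preserve coupling: other substitutions can abolish signal, probably through altered yield or orientation. Adding more protein may not help.

Give parent and mutants one terminal Avi-tag, away from the candidate patches. Biotinylate with BirA, remove free biotin, and compare equal loadings on one batch of streptavidin liposomes. Count a patch as a candidate epitope only if its loss persists there, or in surface plasmon resonance with uncoupled protein.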